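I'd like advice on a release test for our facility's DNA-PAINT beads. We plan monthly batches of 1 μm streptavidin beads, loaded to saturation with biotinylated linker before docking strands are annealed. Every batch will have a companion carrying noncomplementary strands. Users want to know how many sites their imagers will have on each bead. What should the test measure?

Most people would ask about nonspecific sticking, but your companion beads will reveal that.

The harder issue is that you are certifying a function, and the convenient tests certify contents. A coating can contain plenty of material while presenting little of it, perhaps because it is too crowded, although that remains conjecture. A capacity figure or bulk DNA assay could thus pass a batch while promising users far more binding than they will get.

Be prepared for hundreds of sites per bead, around a thousandth of nominal, based on evidence from one product. Make the test a 30-minute movie at 500 pM imager, with HILO and an astigmatic lens to cover whole beads. Tally separate binding events, and convert them to sites by inverting a simulation that uses your imager's off-rate and the origami on-rate. Certify the distribution as origami-equivalent accessible sites, and include the fraction of beads indistinguishable from background.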